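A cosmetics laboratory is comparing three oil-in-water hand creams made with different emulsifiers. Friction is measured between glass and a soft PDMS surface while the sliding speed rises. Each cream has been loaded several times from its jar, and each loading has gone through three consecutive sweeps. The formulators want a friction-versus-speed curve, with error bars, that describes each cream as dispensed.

Most people would first average all the sweeps, or drop the earliest as running-in. Both choices assume that the cream survives measurement. Consider how the readings arise if it does not.

Fresh cream enters the contact as dispersed droplets. Sliding may merge them into an oil film that remains for the next sweep. For cream c, speed v and sweep k, we can write

μ(c, v, k) = μ_intact(c, v) − B(c, v, k) + noise,

where B is the friction lost through earlier sliding. Averaging reduces noise but leaves B. Subtracting one cream from another does not cancel it, because B depends on formulation. If B levels off, sweeps two and three will agree while both read too low. B should be smallest in sweep one, which leads to this procedure.

1. Use new cream for every replicate, with identical handling and rest, and no preliminary sliding once it is loaded.

2. At each speed, sum the first-sweep values from the n loadings and divide by n. This is the representative curve. Use the standard deviation across loadings, or independent batches, for error bars.

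3. Examine each raw first sweep for a local dip, which may signal that B is already growing.

4. Form separate means for the second and third sweeps. Estimate breakdown for each loading as (μ₁ − μ₃)/μ₁, using the low-speed peak heights in sweeps one and three. A small value, with steady peak width and no dip, suggests resistance to shear.

5. Compare creams on first-sweep friction at the peak and at speeds chosen beforehand.

This model rests mainly on curve shapes from cheese spreads, so test it for creams. Look for merged droplets by microscopy, and run a stable Newtonian oil on fresh PDMS. Similar drift with oil means the surfaces need conditioning and cleaning before loading. If the rubbed-in film becomes the question, use the later sweeps.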